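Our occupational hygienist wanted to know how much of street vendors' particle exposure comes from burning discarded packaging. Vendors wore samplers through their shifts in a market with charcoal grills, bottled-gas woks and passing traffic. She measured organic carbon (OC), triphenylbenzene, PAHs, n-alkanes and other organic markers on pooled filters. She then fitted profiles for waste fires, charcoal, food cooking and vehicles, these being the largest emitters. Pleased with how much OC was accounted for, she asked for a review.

The wok burners need a profile of their own before these exposures are reported. Gas flames emit little OC, but that OC can be very rich in PAHs. To explain the same PAHs, waste burning needs extra OC of about S_gas × F_gas/F_waste, where S is source OC and F is the PAH-to-OC ratio. This can far exceed what the burners emitted. The solver weighs triphenylbenzene against all the shared markers and may overshoot it to match them.

I recommended three steps.

1. Add an LPG profile, or natural gas as a stand-in, and make that the main model.
2. Inspect the modified pseudo-inverse normalized matrix to see how strongly PAHs and alkanes steer the waste estimate.
3. Compare every contribution and marker residual with her original run, keeping the other settings identical.

Her original may account for more OC and have nearly the same R² while still overstating waste smoke. The size of this effect is not established for personal samples, so she should publish the difference she finds.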